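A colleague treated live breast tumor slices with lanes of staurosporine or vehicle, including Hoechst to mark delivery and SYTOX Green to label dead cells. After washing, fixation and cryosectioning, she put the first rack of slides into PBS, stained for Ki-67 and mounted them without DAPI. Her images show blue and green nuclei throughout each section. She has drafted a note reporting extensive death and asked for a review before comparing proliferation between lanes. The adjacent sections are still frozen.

Reporting these images could count cells as dead that were alive until fixation, and count unexposed tissue as reached. Both dyes can remain localized through sectioning and then spread to all nuclei in buffer, probably because residual dye meets cells that are now all permeable. Omitting DAPI gives no protection.

She should recover the pattern from the adjacent sections without wetting them. Those slides need to warm in a closed, desiccated container and air-dry in darkness. She should then image both dyes and the whole tissue outline with no liquid or coverslip, confirming that the Hoechst bands match the channel spacing.

Her Ki-67 images remain usable. Each can be aligned to its dry neighbor by edges and holes, without reference to the Ki-67 pattern. After transferring the lane centers, she can compare stained area per tissue area in equally sized drug and vehicle strips, provided the alignment error is much smaller than their width. Any claim from SYTOX should rest on the dry images.

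Because this spreading has only been described qualitatively, she should also image one spare dry, wet it and look again.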